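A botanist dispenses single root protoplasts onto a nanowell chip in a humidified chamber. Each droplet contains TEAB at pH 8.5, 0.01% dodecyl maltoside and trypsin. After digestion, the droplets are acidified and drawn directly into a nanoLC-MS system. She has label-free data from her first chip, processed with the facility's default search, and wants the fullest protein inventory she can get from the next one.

**1. What is she missing, and what should she change?**

She is probably missing almost all cysteine peptides, which remain disulfide-linked or become oxidized. She should add fresh DTT to the digestion mix, initially at 1 mM. As a smaller refinement, pairing Lys-C with trypsin should leave fewer missed cleavages.

**2. Why not alkylate too, as in bulk work?**

Another reagent brings contamination, side reactions and losses, with no clean-up to follow. DTT protects the thiols during digestion, and acid takes over afterwards. She should promptly bring the droplets to about pH 2 and keep them cold. Alkylation becomes necessary if they will return to neutral or basic pH.

**3. How can she tell whether it worked?**

She must first disable fixed carbamidomethylation, because her cysteines are uncapped. Since findings vary among laboratories, she should test 0, 0.5, 1 and 2 mM DTT on similarly sized protoplasts on one chip, randomizing injections and disabling match-between-runs. The right dose is the lowest at which cysteine precursors level off without total identifications falling or missed cleavages rising.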